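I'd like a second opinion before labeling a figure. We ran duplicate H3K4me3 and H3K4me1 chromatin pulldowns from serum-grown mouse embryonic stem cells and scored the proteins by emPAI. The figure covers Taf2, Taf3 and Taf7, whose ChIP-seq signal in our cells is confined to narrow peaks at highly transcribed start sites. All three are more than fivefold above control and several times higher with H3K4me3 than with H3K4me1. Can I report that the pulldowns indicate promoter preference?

Yes, you can. Calling from the higher score becomes misleading when a protein spreads around repressed promoters, as Polycomb does. The fragments it occupies then carry little of either mark, and a near tie can tip into a false enhancer call. Your proteins are TFIID subunits confined to active start sites, so their fragments are rich in H3K4me3 and that problem does not arise.

Average the duplicates, put each H3K4me3/H3K4me1 ratio on the figure, and label all three as preferring promoters. Cite your ChIP-seq as independent support.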